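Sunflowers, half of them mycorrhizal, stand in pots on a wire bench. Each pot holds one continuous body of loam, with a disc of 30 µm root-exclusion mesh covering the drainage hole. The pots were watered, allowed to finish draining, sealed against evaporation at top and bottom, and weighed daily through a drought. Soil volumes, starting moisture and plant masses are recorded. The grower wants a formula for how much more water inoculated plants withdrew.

The formula follows from tracing where the water goes. It moves from loam to roots, possibly helped by hyphae, and leaves through the leaves.

If some soil were enclosed behind mesh, this route would include an additional resistance. Drying loam can lose contact with mesh, and hyphae that bridged the break could appear beneficial just by restoring normal flow. Fungus-free baselines with and without mesh would then be needed. Here the disc lies beneath all the soil, and no water has to cross it to reach a root. That resistance never enters the balance, so ordinary subtraction applies.

1. Begin with conservation of mass. Over any interval, the water lost from soil equals transpiration plus surface evaporation plus drainage plus water newly stored in the plant, minus irrigation.
2. Remove the terms that are zero. Watering and drainage have ended, and the seals prevent surface evaporation. The fall in pot mass therefore closely approximates transpiration.
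3. Account for water that moved into the plant but stayed on the balance. Soil water withdrawal is approximately W = (M₀ − M₁ + ΔP)/ρ, where M₀ and M₁ are initial and final pot masses, ΔP is the gain in plant fresh mass, and ρ is 1 g/cm³. Omit ΔP if it is negligible beside the mass loss.
4. Divide W by soil volume if the fall in volumetric water content is wanted.
5. Average within treatments over the same days, and calculate D = mean inoculated W − mean control W.
6. Because pots are independent, the variances of the means add. Thus SE = √(s₁²/n₁ + s₂²/n₂), where s and n are each treatment's standard deviation and pot count. Report D with a Welch confidence interval.

Check that starting moisture was comparable, and show plant sizes alongside the answer. D measures the whole effect of inoculation in undivided soil. Larger plants may use more water, so it does not isolate transport through hyphae.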